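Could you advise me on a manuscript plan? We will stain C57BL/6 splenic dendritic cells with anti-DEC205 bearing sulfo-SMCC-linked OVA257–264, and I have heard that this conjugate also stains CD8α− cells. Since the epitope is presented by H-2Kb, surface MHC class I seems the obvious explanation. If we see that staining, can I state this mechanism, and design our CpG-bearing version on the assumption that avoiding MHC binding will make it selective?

No, you can neither state it nor base the design on it. The coupled peptide does attach the conjugate to these cells without DEC205, even on ice, but its binding partner is unsettled. Presentation by H-2Kb does not show that H-2Kb captures the antibody-bound peptide, and competition by free peptide would not identify the molecule either.

Fortunately, the remedy needs no mechanism. Fuse full-length ovalbumin genetically to the antibody, or couple the 36-residue peptide containing both OVA257–264 and OVA323–339. Both eliminate the stray staining and allow complete receptor blockade. Attached phosphorothioate CpG, however, binds separately and makes even the fusion unselective.

Run each construct at 30 nM on ice beside bare antibody and an equivalently loaded isotype, examining both subsets. Pretreat separate samples for 15 minutes with unlabelled antibody (100 µg/ml), unmodified peptide (15 µM) or non-stimulatory phosphorothioate oligonucleotide (5 µM). Expect incomplete or absent blocks once CpG is aboard.

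Describe the binding as "peptide-mediated and DEC205-independent", and move to the fusion, with a CpG-bearing isotype fusion as the adjuvanted version's control.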